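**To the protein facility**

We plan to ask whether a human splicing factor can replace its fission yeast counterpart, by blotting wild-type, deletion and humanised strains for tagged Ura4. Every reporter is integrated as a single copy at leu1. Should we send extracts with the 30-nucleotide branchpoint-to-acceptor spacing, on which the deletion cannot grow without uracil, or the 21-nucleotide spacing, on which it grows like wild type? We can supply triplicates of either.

**Reply**

Copy number is the usual worry with such comparisons, but single integration at one locus takes care of it.

What concerns me is judging a construct by a test that takes very little to pass. Such a test conceals large losses until almost nothing is left. Campylobacter with partly defective flagella can settle from saline just like its parent, and it takes a trace of detergent, which possibly loosens adhesion, to tell them apart.

Growth without uracil is similarly forgiving. Equal growth at 21 nucleotides can cover very unequal amounts of Ura4, while at 30 even your growing wild type may make too little for us to detect. With three faint lanes, you could not tell full rescue from none.

Please send the 21-nucleotide set, since blots need a more efficiently spliced reporter than selective plates do. Add a 12-nucleotide construct as our detection control. The best spacing depends on the intron, so we will first check that wild type gives a solid band and the deletion a clearly weaker one. If wild type is faint, try 16. Then we can place the humanised strain between them, while you use the 30-nucleotide set to test rescue of growth.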